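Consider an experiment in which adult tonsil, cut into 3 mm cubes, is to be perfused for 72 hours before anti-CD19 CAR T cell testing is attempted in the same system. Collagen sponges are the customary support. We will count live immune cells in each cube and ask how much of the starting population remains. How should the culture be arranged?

Cells that leave a cube or die are absent from its live count. Ignoring division, live yield equals starting cells × fraction retained × fraction of those surviving. Sponge-mounted tonsil loses on both fractions, and agarose raises both, so embedding raises yield.

The remaining requirement is access. Anti-CD19 CAR T cells cross from the medium in modest numbers and thin out B cells over roughly two days, so that requirement is met.

Therefore, embed every four cubes in 300 µL of 0.5% agarose at 40 °C, let it set, and keep it there through perfusion and dosing.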